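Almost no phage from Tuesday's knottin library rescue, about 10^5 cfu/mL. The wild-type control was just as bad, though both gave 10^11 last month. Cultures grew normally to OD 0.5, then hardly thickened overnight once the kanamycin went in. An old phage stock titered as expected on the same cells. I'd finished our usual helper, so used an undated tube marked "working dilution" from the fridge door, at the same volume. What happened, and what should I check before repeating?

That tube almost certainly held too little live helper. Kanamycin resistance comes from the helper, so uninfected cells stopped growing and made no phage. The failed wild-type control clears your library, and the normal titer of the old stock shows that the cells are infectable. The tube may have been dilute to begin with, decayed in storage, or both.

Before repeating, I'd do the following:

1. Get fresh helper and plaque-titer it in top agar without kanamycin, alongside the suspect tube. A usable stock is typically at least 10^11 pfu/mL.
2. Dose by titer, at 10 to 20 phage per cell. At OD 0.5, that's roughly 5 x 10^9 pfu per mL of culture.
3. Run a 10 mL wild-type rescue. Infect for 30 minutes at 37°C without shaking, then shake for 30 to 60 minutes before adding kanamycin, so resistance can develop.
4. Plate dilutions after infection on your phagemid antibiotic with and without kanamycin. Similar counts mean that most cells received helper.

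If the suspect tube titers well, check that it's actually a kanamycin-resistant helper and that your kanamycin was at 50 µg/mL. If new stock is slow to arrive, borrow some or grow it from a single plaque of a known helper.

Once the control is back near 10^11, restart the library from its glycerol stock with at least tenfold coverage. Discard Tuesday's prep, which will have lost diversity.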